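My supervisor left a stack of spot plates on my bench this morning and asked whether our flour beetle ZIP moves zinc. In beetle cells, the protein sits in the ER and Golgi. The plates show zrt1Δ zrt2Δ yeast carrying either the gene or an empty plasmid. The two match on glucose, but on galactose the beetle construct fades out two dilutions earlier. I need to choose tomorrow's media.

Even yeast that imports little zinc can apparently be slowed by zinc released from its organelles into the cytosol. My faint spots might therefore reflect transport. Extra zinc could simply add another stress, so my priority is TPEN, which chelates inside cells. I'll compare both strains on plain galactose and galactose with 20 µM TPEN, reducing that if the vector strain weakens. I need the beetle spots themselves to grow further, which mere protein overload would not predict. That would support transport, although with only one transporter as precedent, I'll check that zinc add-back reverses it.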